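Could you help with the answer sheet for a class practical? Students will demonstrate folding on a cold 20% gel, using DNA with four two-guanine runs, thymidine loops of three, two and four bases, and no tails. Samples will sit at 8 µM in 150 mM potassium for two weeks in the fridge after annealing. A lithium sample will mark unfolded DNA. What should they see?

Incomplete folding is the usual fear, but your two weeks should cover that. My concern is that distance travelled is their only evidence of what formed. Whenever size and shape both feed into one reading, unlike things can coincide, and people pick the familiar explanation. In prion typing, mild digestion can make one type show the band size that defines another, possibly because a particular antibody favours a short fragment.

Your familiar explanation is "slow means dimer". These loops suggest, on thin evidence, an anticlockwise chair, so I expect a band slightly behind unfolded DNA. Students will probably count two strands where there is one.

Tell them that loop topology alone can slow a monomer into the multimer zone, and supply independent evidence. Record melting and cooling at 295 nm, 0.2°C per minute and 8 µM, where overlapping curves would support a monomer. Add an imino spectrum, which should show eight monomer peaks, several beyond 12.0 ppm, that disappear immediately in D2O. At 400 µM you may see multimers too, so include a tenfold dilution, which should favour the monomer peaks and explain why multimers can be negligible on their gel.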